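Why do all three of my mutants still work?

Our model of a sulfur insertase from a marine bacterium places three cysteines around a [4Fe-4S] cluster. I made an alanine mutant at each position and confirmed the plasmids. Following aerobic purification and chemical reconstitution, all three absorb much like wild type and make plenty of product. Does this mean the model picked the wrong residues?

They could still be the right ones. Reconstitution can fill a site that is one cysteine short, and keeping something like two-thirds of the activity is compatible with losing a ligand. Not every enzyme tolerates this, so check directly. Scan fresh preparations before adding iron, with equal time in air, and divide each mutant's A410/A280 by the wild-type value. Repeat after reconstitution and desalting to see whether an early shortfall disappears. Then combine your mutations into every double and the triple. If these remain folded, progressively lower activity supports your model. Choose the triple as your prospective negative control.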